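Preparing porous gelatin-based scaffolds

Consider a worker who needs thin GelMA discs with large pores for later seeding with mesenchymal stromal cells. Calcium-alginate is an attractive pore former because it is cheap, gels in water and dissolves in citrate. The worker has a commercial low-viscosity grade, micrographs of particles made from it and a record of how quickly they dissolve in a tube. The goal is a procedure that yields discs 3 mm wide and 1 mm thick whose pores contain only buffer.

Removing a template involves two events, dissolution and escape. Citrate accomplishes the first within minutes by binding calcium. The second depends on diffusion through GelMA, whose network probably hinders large molecules. Alginate of about 170 kDa, a size found even in low-viscosity grades, therefore tends to outlast a two-day wash, while chains near 16 kDa can leave a thin disc in that time. The essential preparation is to shorten the polymer.

1. Degrade aqueous sodium alginate (20 mg/mL) by stirring it in a covered flask at 80 °C for three days.
2. Purify it by dialysis against water, with a 3.5 kDa cutoff to limit the loss of short chains. Freeze-dry it, allowing 8–10 days for a 20 g batch.
3. Gel a fresh 20 mg/mL solution of the product in calcium chloride (13 mg/mL). Blend for 30 seconds, centrifuge gently for five minutes and decant. This gives irregular particles up to about 400 µm.
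4. Combine the wet particles with 10% w/v GelMA containing LAP, at 16 g per gram of dry GelMA.
5. Cool a 1 mm layer at 5 °C for 15 minutes, then expose it to 365 nm light at 10 mW/cm² for ten minutes.
6. Immerse the cell-free discs in phosphate-buffered saline with 55 mM sodium citrate for 48 hours at 37 °C, and rinse.

Laboratories have had mixed results, so clearance should be confirmed in the construct itself. Pilot discs containing fluorescein-labeled alginate are imaged before and after leaching, beside controls made with undegraded polymer. The center deserves most attention. Signal there warrants further leaching and, where possible, a chain length measurement by gel permeation chromatography. Compression testing is no substitute, because incompletely cleared gels are about equally soft.

Such imaging is qualitative. It does not exclude trace residue, define a molecular weight threshold or show that pores interconnect. It should be repeated for any larger construct, denser matrix or different alginate.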